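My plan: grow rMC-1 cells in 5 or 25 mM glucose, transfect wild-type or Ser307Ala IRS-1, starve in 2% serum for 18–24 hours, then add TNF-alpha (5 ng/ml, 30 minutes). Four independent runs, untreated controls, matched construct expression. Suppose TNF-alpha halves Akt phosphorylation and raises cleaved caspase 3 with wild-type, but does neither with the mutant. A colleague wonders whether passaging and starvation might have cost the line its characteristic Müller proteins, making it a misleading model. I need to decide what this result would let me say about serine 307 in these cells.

You could say that serine 307 of IRS-1 is required for TNF-alpha to lower Akt phosphorylation and raise cleaved caspase 3 in transfected rMC-1 cells under these conditions.

The constructs differ at one residue and are expressed at matched levels. Untreated controls give each its own baseline, and the wild-type response shows that the cells can still respond to TNF-alpha after transfection and starvation. Losing both responses with the mutant across four independent runs therefore points to that residue. Since alanine cannot be phosphorylated, the natural interpretation is that TNF-alpha acts through inhibitory phosphorylation at serine 307, weakening survival signalling through Akt.

Could loss of Müller proteins undermine this? To produce a false difference, it would have to affect the mutant and wild-type cultures differently. Both come from the same line, with the same passage history and the same day in 2% serum, so any drift is shared and cannot explain why one substitution removes the response. How closely the line resembles native Müller glia matters when extending the finding to the retina, but your claim is about these cells, and it holds whatever their marker levels.

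For the write-up, express each response relative to its own untreated control, treat the four runs as the replicates, and test the interaction between construct and TNF-alpha. Report 5 and 25 mM glucose separately, and state the requirement for serine 307 at each concentration where the pattern appears.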